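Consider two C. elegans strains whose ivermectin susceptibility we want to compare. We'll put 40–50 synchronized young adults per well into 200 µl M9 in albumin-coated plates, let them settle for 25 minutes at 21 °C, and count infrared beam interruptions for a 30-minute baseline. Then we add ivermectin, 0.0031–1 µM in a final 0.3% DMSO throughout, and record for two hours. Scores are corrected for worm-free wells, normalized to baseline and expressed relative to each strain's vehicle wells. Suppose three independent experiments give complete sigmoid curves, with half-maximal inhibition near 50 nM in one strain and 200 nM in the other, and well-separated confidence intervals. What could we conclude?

We first need to know what each curve measures. Beam interruptions report the combined movement of the worms in a well. Subtracting worm-free wells removes instrument background, while normalizing to baseline allows for differences in worm number and in how actively each strain normally swims. A strain that is simply more sluggish will therefore not look more sensitive just because its raw counts are lower.

We might wonder whether the DMSO contributes, since it can affect movement at concentrations of a few percent. At 0.3% for two hours, however, it is well within the range that adults normally tolerate. It is also the same at every ivermectin dose, so it cannot create a dose-dependent decline. Even if it slowed one strain slightly more than the other, expressing each against its own vehicle wells would remove that difference, along with any gradual slowing in buffer. To explain our result, this small amount of solvent would have to change ivermectin's potency severalfold in just one strain, which is implausible.

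We can therefore compare the midpoints directly. Both lie well inside the tested range, and complete curves define the upper and lower plateaus needed to estimate them. The ratio is 200 nM divided by 50 nM, or four. With three independent experiments and well-separated confidence intervals, that shift is unlikely to be chance variation between wells or batches of worms.

We conclude that the strains differ in their acute susceptibility to ivermectin. The strain with half-maximal inhibition near 200 nM is about fourfold less susceptible, needing roughly four times as much drug as the other to halve young adult motility in this two-hour assay.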